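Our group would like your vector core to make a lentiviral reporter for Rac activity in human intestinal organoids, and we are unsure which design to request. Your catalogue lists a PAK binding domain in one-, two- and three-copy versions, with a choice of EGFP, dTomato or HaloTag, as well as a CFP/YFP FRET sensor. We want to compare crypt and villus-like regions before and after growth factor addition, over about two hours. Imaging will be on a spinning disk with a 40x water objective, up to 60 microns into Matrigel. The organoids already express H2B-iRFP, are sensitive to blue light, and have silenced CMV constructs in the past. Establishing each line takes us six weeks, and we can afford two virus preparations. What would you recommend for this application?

We provisionally recommend the two-copy PAK binding domain with HaloTag, using your second preparation for a matched binding-deficient control. One copy often gives little contrast, while three are more likely to sequester GTPase and disturb growth. Halo with JF549 or JFX554 is bright, uses 561 nm excitation and separates well from iRFP. However, this domain also binds Cdc42 and can prefer it, so attributing a response to Rac requires a separate perturbation.

1. Use EF1α or CAG, ideally with a UCOE to resist silencing, and link puromycin resistance to the reporter. Maintain selection and sort a low to moderate expressing pool.
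2. Include a membrane reference, such as EGFP-CAAX, in both vectors, subject to insert size. Crypt and villus cells differ in membrane geometry, which can mimic an activity difference. A few weak 488 nm stacks will limit blue exposure.
3. Request H83L/H86L mutations in both repeats for the control, and establish both lines in parallel.
4. Before packaging, test the plasmids transiently in an easy cell line with active and dominant-negative Rac1. Also image starved cells before and after growth factor, since binding overexpressed Rac1 does not guarantee an endogenous response. Look for a resting rim, which back-to-back copies of the related WASp domain can produce, although PAK may differ. If it is strong, try one domain on each side of the tag, or single-copy dTomato. This week of work could save you six.
5. Label with about 200 nM ligand for an hour, then wash for at least 30 minutes to clear the Matrigel. Start with stacks every 3 to 5 minutes at 1.5 to 2 micron spacing, using organoids near the glass.
6. Withdraw the growth factor for several hours, record a 20 minute baseline and include a vehicle addition. Compare each region's membrane-to-cytosol ratio with its own baseline, at similar depths.

Choose dTomato if ligand cost or washing is a concern. It dimerises, so include its single-copy version in the transient test. FRET is generally more specific to Rac regulation, but repeated CFP excitation and depth-dependent ratios make it a poor fit here. If Rac specificity is essential or the PAK reporters barely respond, it would be our fallback for shorter experiments in organoid-derived monolayers.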